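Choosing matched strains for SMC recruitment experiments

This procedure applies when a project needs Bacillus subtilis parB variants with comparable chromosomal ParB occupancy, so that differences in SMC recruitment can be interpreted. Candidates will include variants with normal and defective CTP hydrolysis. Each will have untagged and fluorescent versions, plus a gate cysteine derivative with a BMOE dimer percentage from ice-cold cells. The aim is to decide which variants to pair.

1. Leave dimer percentages out of the matching. Under this handling, normal ParB barely cross-links despite being well localized. Hydrolysis mutants cross-link strongly, even without strong parS sites, yet are less enriched at parS. Matching on dimers would carry hidden occupancy differences into the SMC comparison.
2. Run anti-ParB ChIP-qPCR on the untagged strains at parS, neighboring DNA and a remote locus. This measures local enrichment without tag effects.
3. Image the fluorescent versions as an independent check on localization. Remember that an mScarlet fusion mildly lowers enrichment.
4. Compare ChIP-seq peak widths before calling totals equal, because hydrolysis mutants spread further. Where widths differ, try summing background-subtracted signal over each entire enriched region, and treat the result as a provisional, relative measure.
5. Admit a cross-linking shortcut in any new system only if its signal separates with and without parS and follows ChIP. A strong band alone shows neither.
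6. Pair variants whose ChIP profiles and foci agree. If none do, report the occupancy difference alongside SMC recruitment and do not call the strains matched.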